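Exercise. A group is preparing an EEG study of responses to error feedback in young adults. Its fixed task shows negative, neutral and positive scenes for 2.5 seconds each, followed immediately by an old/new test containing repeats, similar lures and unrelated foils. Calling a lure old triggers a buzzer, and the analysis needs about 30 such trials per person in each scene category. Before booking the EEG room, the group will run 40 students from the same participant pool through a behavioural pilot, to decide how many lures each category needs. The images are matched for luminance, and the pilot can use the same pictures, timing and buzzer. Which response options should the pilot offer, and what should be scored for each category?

The EEG analysis needs about 30 buzzers per person in each category, and a buzzer sounds when someone presses old to a lure. That press can come from mistaking the picture for an earlier one, from guessing, or from a general willingness to say old. All of these produce a feedback trial, so the pilot has to predict their total.

It is tempting to offer old, similar and new, as many lure tasks do. But consider a student who finds a scene familiar and is unsure about it. With three buttons she may choose similar, whereas with two she may choose old. The extra button would remove some of the very events being counted, perhaps unequally across categories. Confidence ratings could also change her pace and caution.

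A corrected memory score has a related problem. Subtracting false alarms to foils helps separate memory from response bias, but the buzzer makes no such subtraction. Two categories could have equal discrimination and still yield very different numbers of errors.

What else might spoil the forecast? The buzzer may make people more cautious as they go, but using it in the pilot captures that. Luminance is already matched, and differences in arousal or lure difficulty will be carried by the same pictures into both sessions. The students come from the same pool, and forty should give a useful view of their spread. That spread matters, because an average of 30 errors would leave about half the sample short.

So the pilot should offer only old and new, with the final instructions, timing and buzzer. For each person and category, score the number of lures called old and its uncorrected proportion of all lures presented. Set each category's lure count from the low end of those proportions, around the tenth percentile, with an allowance for rejected EEG trials. For example, a rate of 0.20 with 80% of trials retained calls for about 190 lures. I am confident about the format and score, but less so about extrapolating to a longer test, so check whether errors decline late in the pilot and use the later rate if they do.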